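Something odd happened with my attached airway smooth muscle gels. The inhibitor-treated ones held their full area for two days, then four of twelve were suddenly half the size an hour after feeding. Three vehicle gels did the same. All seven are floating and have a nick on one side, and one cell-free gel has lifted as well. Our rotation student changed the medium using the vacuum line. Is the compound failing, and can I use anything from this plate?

This looks like mechanical detachment, and it gives you no reason to think the compound is failing. The aspirator tip most likely nicked the gels and pulled them loose. Attached gels hold their area while the cells build tension, then shrink quickly once released. The nicks, the timing and the lifted cell-free gel all fit.

Exclude the seven floating gels from the planned analysis and record them as handling damage. The treated ones evidently could still contract, but their release was uncontrolled, so I wouldn't judge potency from them. They can still serve for a viability stain or staining practice.

The remaining gels, including your eight treated ones, are usable if their edges are intact under the microscope and you have enough vehicle controls. Their full area doesn't yet show inhibition, because attachment holds them open. To get a contraction result, free each at your planned endpoint by running a fine spatula around the edge, confirm that it floats, and photograph at 0, 15, 30 and 60 minutes, then at 24 hours. Keep the inhibitor present, alternate between groups, and express area as a percentage of each gel's starting value. If you use an agonist such as histamine, add it at the same time relative to release. With fewer than three intact gels in either group, treat the plate as a pilot.

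Should treated and vehicle gels contract equally after deliberate release, test freshly diluted compound over a dose range. Include 10 µM Y-27632, added 30 to 60 minutes before release, as a positive control for inhibition.

For the next plate, show the student how to feed with a hand pipette, tilting the plate, keeping the tip against the wall above the gel and leaving a little medium behind. Practising on a few cell-free gels helps. If gels still lift without nicks, let the collagen set for a full hour at 37 °C and check that the plates are tissue culture treated.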